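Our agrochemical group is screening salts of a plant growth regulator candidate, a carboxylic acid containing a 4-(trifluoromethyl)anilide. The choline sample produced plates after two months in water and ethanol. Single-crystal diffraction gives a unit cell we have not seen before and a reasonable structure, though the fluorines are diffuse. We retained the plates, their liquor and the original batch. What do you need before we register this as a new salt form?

Registering now could record a different compound as a salt form. Prolonged wet storage may convert this aryl CF₃ into COOH, which a disorder model can conceal. Support for this is thin, so check directly.

Compare liquor, washed plates and original batch by high-resolution negative electrospray, looking for a 23.998 Da loss. Also refine without the fluorines. Two difference peaks about 123° apart on a planar carbon indicate carboxyl, whereas three near 106°, or a ring, support CF₃. If it is carboxyl, refine oxygens, rebalance the charges and register a separate substance.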